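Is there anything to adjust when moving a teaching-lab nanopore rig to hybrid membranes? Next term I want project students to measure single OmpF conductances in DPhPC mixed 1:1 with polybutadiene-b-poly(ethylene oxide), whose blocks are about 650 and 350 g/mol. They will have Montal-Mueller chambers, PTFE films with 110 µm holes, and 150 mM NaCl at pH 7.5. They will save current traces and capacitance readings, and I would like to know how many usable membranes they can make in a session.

Most people would swap in the new blend and keep everything else from their lipid protocol, including the oil on the aperture. That is fine if the oil is already 4% hexadecane in pentane. If it is the 1:1 hexadecane/silicone oil mixture at 2% v/v, your students will lose their sessions to leaky membranes. Pure DPhPC tolerates either pretreatment, so a lipid demonstration will give no warning. This hybrid leaks with the mixture and seals with 4% hexadecane alone.

I would give them these instructions:

1. Collect a chamber and film that are free of silicone residue. Do not assume that equipment is clean because DPhPC seals on it. Small traces might be harmless, but excluding them takes little effort.
2. Wet the hole with one drop of 4% v/v hexadecane in pentane. Add no silicone oil.
3. Leave it for about two minutes so that the pentane evaporates.
4. Add buffer, spread the 1:1 w/w blend from a 5 mg/mL solution in pentane, and raise the levels to form the bilayer as usual.
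5. Apply 100 mV before adding any protein. As a working guide, the current should be below 10 pA, which corresponds to 0.1 nS.
6. Check that the capacitance fits a bilayer, since a hole blocked with oil would also pass the current test. Then add OmpF.

When someone gets a leak despite following these steps, have them start over with a new film and a cleaned chamber, and run a DPhPC control alongside. Count usable membranes only once the pretreatment is right.

Avoid telling the class that silicone destroys the membrane, as that has not been established. The mixture also provides much less hexadecane, which could be the problem instead. The recipe above works whichever is true. Keep your existing oil for the pure lipid exercises, and put only 4% hexadecane on the hybrid bench.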